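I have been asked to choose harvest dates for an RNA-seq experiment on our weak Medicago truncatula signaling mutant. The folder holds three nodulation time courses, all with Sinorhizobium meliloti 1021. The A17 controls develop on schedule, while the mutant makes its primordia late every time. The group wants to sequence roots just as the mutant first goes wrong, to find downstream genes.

My dates depend on where this allele fails, and all three runs describe one pairing. Strain 1021 is a mediocre partner for A17 and can exaggerate a weak mutant's early delay while controls look fine.

Before booking sequencing, I'll inoculate both genotypes with 1021 and, separately, highly compatible S. medicae WSM419 at equal density. I'll count primordia, white nodules and pink nodules around days 4, 10 and 18, then test whether the mutant's gap from wild type changes between strains. If both show the lag, I'll harvest early. If WSM419 removes it, I'll call it strain-dependent and target whichever defect remains.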